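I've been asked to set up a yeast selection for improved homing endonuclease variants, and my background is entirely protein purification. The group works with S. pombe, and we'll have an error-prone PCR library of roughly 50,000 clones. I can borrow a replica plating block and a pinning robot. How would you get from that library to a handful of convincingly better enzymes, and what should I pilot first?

I'd make cutting restore a selectable gene, select the library as a pool and then rank individual hits.

1. Integrate a ura4 reporter interrupted by your target and stop codons, flanked by direct repeats of a few hundred bases, in a ura4 deletion strain. Cutting lets the repeats recombine, giving growth without uracil.
2. Pilot this first with parent enzyme, a catalytically dead mutant and no target. Use a LEU2 plasmid in a leu1 host with thiamine-repressible nmt41 or weaker nmt81, allowing about 16 hours for induction. Find conditions where the parent converts roughly 1% of cells, well above background.
3. Check that you can enrich the parent from a 1:1,000 mixture with dead enzyme.
4. Collect 150,000 to 500,000 transformants on thiamine, pool and freeze them. Wash, induce and plate without uracil, restoring thiamine.
5. Recover plasmids and repeat two or three times in fresh reporter cells, since conversion is permanent and spontaneous recombinants otherwise accumulate.
6. Use the robot to compare about 96 clones in quadruplicate, including an altered-target reporter to catch lost specificity. Sequence and reclone the best ten.
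7. Purify about five and compare cleavage rates and specificity with the parent, because selection also rewards better expression.

If background stays high, select loss of intact ura4 on 5-FOA. Internal breaks kill most cells, so try the target near a dispensable end of chromosome II, with ura4 distal to it. Cells can lose that tip and gain a new end by recombination. Check that marker loss tracks cutting by qPCR, and confirm loss by PCR, since ura4 can be silenced there.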